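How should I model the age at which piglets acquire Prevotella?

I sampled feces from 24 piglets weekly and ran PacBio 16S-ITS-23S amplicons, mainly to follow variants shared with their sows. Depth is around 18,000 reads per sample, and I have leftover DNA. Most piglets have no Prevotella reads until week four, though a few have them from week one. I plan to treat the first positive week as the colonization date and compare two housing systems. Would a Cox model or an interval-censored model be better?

**Best answer:** First retest the DNA from the weeks before each piglet's first positive, using different primers. Every colonization date rests on those zeros. Long-amplicon profiling can miss a genus that forms 10% or more of a sample while finding it in another, so week four might only mark the arrival of a strain your workflow recovers. If the housing systems carry different strains, that alone could create a housing effect.

Your depth does not protect you. The 95% limit for zero among N reads is roughly 3/(N × r), and r, the strain's recovery relative to the community, may be almost nothing. I would work in this order.

1. Run short-read 16S, or Prevotella qPCR paired with total bacterial qPCR, on the early samples. Add known positives and extraction blanks.
2. While you wait, classify the long reads as they were before length filtering and denoising. Look through unassigned variants and neighboring genera too. An empty search leaves failed amplification possible.
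3. Send a mock community, preferably containing pig isolates, through the entire workflow and see whether every member emerges. Reports from other labs are mixed, so your kit may be fine, but a pass covers only the strains tested.
4. Recode a week as positive wherever the second assay clearly exceeds the blanks. Record the remaining weeks as below that assay's validated detection limit, expressed as a fraction of 16S copies.
5. Fit an interval-censored model between the last confirmed negative and the first positive, accounting for litter. Call the outcome first detectable carriage.

If you cannot retest, drop the colonization dates. Report weekly prevalence as a minimum, state the depth, and explain that non-detection establishes neither absence nor rarity. Any dropout also inflates the other genera's percentages and makes early communities look simpler. The variants you did detect remain useful for studying sharing with the sows.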